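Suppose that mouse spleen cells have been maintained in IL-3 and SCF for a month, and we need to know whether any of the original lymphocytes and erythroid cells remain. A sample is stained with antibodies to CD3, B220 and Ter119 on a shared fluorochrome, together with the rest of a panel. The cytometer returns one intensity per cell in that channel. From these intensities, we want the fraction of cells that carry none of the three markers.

Most people would first omit the three antibodies and gate at the edge of that fluorescence-minus-one (FMO) tube. To see what this assumes, write a cell's signal as A + N + S, where A is autofluorescence plus spillover, N is nonspecific antibody binding, and S is specific binding.

A negative cell has S = 0, so it reads A + N. The FMO reads only A, and is adequate only when N is negligible. A month in IL-3, however, favors mast cells, which bind antibodies nonspecifically even after Fc block. If they make up a fraction m, and a share p cross the FMO gate, the negative fraction is underestimated by about m × p. With m = 0.9 and p = one third, that would be 30 percentage points.

We therefore need a control that reads A + N, and a way to shrink N.

1. To reproduce N, keep the panel complete but replace each lineage antibody with a control matched in isotype, fluorochrome and concentration. Prepare this beside the full stain and FMO for every condition and age.
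2. To shrink N, preincubate all three with heparin and Fc block. Use the lowest dose that brings the isotype near the FMO without reducing S in fresh spleen. Keep another isotype tube free of heparin.
3. To exclude the remaining N, gate above the dim population of the identically treated isotype tube, perhaps at its 99.5th percentile. This holds without heparin too.
4. To estimate m × p, take the isotype percentage above the FMO boundary and subtract the FMO percentage.
5. To test the explanation, include FcεRIα separately, with CD11b and Gr-1 for myeloid cells. The excess should be mainly FcεRIα-positive and heparin-sensitive. Failing that, suspect dead cells, surplus antibody or compensation.
6. Confirm that fresh positives exceed the boundary, test other dim channels against their own isotypes, and report the negative cells split by FcεRIα.

Isotypes only approximate N, the settings are unvalidated, and the evidence is qualitative and from marrow cultures, so steps 5 and 6 are necessary checks.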